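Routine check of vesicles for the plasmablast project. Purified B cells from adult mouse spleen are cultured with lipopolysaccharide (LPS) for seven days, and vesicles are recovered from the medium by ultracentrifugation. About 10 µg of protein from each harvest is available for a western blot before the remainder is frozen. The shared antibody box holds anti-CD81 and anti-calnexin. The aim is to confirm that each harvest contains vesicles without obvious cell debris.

1. Use the stocked CD81 antibody. CD81 can miss vesicles from B cells kept in IL-4 alone, which call for CD9. These cultures receive LPS, so their vesicles should give strong CD81 and the usual marker is appropriate.
2. Try each new antibody lot on a pilot harvest, so that a reagent fault does not waste a sample.
3. Load 10 µg in non-reducing SDS buffer to preserve the epitope. Include cell lysate as a positive control and cell-free medium processed the same way to reveal background.
4. Stain with Ponceau, because a poorly loaded or transferred lane can look negative.
5. Divide the membrane near 50 kDa so that one lane answers both questions. Probe the lower piece for CD81 and the upper piece for calnexin, a debris marker of about 90 kDa.
6. Approve harvests with distinct CD81 above background and no calnexin. The lysate must show calnexin to prove that antibody worked.
7. Take missing CD81 seriously. If a known positive works and loading is sound, fail the harvest and review the isolation.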